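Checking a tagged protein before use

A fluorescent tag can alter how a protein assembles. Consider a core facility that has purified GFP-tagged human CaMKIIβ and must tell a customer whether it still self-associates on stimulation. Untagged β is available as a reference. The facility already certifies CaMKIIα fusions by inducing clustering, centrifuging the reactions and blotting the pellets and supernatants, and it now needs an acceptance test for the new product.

Most analysts would borrow the 16,000 × g spin used for α. That force leaves most β clusters suspended, probably because they are smaller or more loosely packed. A functional fusion and a defective one could therefore both look negative.

Build the test around 100,000 × g. First clear each stock at that force for 45 min at 4 °C. Treat 0.5 µM kinase with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4 for 5 min at room temperature. Hold controls at pH 7.4 in EGTA, without calcium, calmodulin or ADP. Sediment equal volumes for 30 min at 100,000 × g and 4 °C.

Calculate pellet/(pellet + supernatant), then compare the induced fraction, control fraction and their ratio between tagged and untagged protein. Controls account for free holoenzyme that sediments. Should they mostly pellet, inspect the stock and shorten the run. Because a tag might change cluster size, and the best force is not established, run a second set at 16,000 × g alongside α.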